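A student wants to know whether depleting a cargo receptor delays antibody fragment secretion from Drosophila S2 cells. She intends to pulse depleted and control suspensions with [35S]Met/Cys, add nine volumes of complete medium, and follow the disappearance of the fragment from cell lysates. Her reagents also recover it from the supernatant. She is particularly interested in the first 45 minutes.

**What does dividing by the first sample assume?**

It assumes that no more radioactive protein is made afterward. Dilution sometimes fails to ensure this: certain procyclic trypanosome lines keep labeling for up to 30 minutes. Fresh signal then replaces what is exported, making secretion seem sluggish. That thinly replicated observation may not apply to S2 cells, so she must check.

**How should she check, and what follows?**

She should total the lysate and supernatant signals at 0, 5, 10, 20 and 30 minutes in both cultures, with and without cycloheximide, trying 10–100 µg/mL. If the untreated total grows, both cultures need the lowest fully effective dose, already in the warm medium when she dilutes. If it holds steady, she omits the drug. Comparing later decay rates will help expose any drug effect on trafficking.

**Could she simply drop the early samples?**

That would discard most of the period she cares about, while export is under way. Stopping incorporation lets her fit the whole curve to F(t) = exp(−kt) and calculate the half-time as ln(2)/k.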